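What if the thing I subtract has a response of its own? I've been reading about protein sensors that subtract a control electrode's voltage from a sensing electrode's. For unknown reasons, the control can rise after touching proteins, exaggerating a falling signal or masking a rising one. The difference alone never reveals which side moved.

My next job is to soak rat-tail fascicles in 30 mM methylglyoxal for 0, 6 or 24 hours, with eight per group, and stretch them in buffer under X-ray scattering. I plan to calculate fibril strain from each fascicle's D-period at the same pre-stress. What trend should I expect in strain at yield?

I too am subtracting something that has been in the bath and may have responded. My control electrode is the starting period, D₀, although only the arithmetic is shared. This treatment is known to shorten D₀, by roughly 1 nm at six hours and nearly 2 nm at a day. Native fibrils gain only about 2.4 nm before yield. So I expect strain to climb with soaking time, even if every group yields near 70 nm, and I could mistake that for fibrils reaching longer periods.

An electrode can be conditioned to steady it, but this shortening belongs to the treatment, so I must handle it in analysis. I'll compare D₀ across groups first. If it differs, I'll base the comparison on absolute D at yield and stiffness in MPa/nm, with confidence intervals, and list percentage strain second.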